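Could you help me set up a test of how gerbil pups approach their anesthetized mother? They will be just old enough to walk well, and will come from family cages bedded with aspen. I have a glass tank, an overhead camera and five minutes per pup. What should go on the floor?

Be careful about simplifying that background, because an effect can disappear when its enabling conditions do. Splicing inhibitors suppress the granules that cells form under stress, but you can't see that in unstressed cells, which have almost none to lose. Similarly, if your floor leaves pups motionless, you'll have no approach to measure and will underrate their attraction.

On completely clean bedding, most 13-day-old mice may freeze even with their mother present, probably from unfamiliarity. I only suspect this of gerbils. Pilot clean aspen against 30 cc of the family's soiled bedding per 100 cc of clean, evenly spread and replaced for each pup. If the mixture reduces freezing and increases arrivals, adopt it throughout.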